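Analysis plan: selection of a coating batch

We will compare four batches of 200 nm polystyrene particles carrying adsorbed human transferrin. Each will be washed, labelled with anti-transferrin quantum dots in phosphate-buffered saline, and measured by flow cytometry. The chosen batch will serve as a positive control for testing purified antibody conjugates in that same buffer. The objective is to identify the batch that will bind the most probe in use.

The primary outcome will be plateau fluorescence in buffer. Such readings can greatly overpredict binding when particles are destined for serum or plasma, where labelling of adsorbed transferrin can fall to a fifth or less. These particles will meet only purified conjugates in buffer. The labelling conditions therefore match the conditions of use, and no plasma arm or related controls are needed.

Each batch will be titrated with probe for one hour at 37 °C with agitation. Scatter thresholds will exclude free probe. Particle concentration will start at 0.5 mg/mL and be raised, if necessary, until side scatter clears background. That concentration will then be fixed for all batches, because each event sums many particles and a more concentrated sample would appear better coated.

We will subtract the matching probe-only blank at each titration point and plot the corrected fluorescence against probe concentration. Any curve that is still rising will be extended. Batches will be ranked by their plateaus, and the highest will be adopted as the positive control.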